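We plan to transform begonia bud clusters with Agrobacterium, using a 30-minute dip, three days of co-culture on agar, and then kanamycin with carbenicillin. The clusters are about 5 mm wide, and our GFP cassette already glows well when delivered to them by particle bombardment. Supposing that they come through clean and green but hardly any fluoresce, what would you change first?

A silent promoter is the obvious fear, but bombardment shows that this tissue can express your cassette.

What remains untested is an interval taken over from other systems. When a process runs more slowly in new material, the old allowance makes it appear not to work. The drug MG132 halts some human cells almost immediately as their chromosomes separate, yet fly S2 cells need it half an hour or more beforehand, probably because uptake is slow.

Your allowance is three days of contact. If begonia needs more, you would underrate a workable method.

That is only a suspicion, but Impatiens walleriana clusters do need six or seven days, for unexplained reasons, and give little after two or three. Nearly dry paper restrains the bacteria on them for up to ten days. Before adding vacuum or wounding, put ten clusters per dish on filter paper with about 40 µL of medium and no agar. Compare three, five, six, seven and nine days, with four dishes each, scoring on the same day after inoculation. Record browning and overgrowth too, since some plants tolerate only short contact.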